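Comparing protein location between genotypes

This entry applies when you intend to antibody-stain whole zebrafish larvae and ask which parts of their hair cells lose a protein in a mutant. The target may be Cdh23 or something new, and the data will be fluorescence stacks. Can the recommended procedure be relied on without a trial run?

1. For cell-body Cdh23, rely on biotinylated secondary, avidin-biotin-peroxidase and fluorescent tyramide together. This is established. Conjugated secondaries reliably label bundles but miss that pool even in wild type, masking mutant losses.
2. Pilot other targets, because whether they have hidden pools is unknown. Stain wild type both ways with one primary, including target-deficient and no-primary controls.
3. Resolve persistent control signal first. Leave compartments that are blank both ways uninterpreted, since they cannot show loss.
4. Keep the conjugated secondary if patterns match. Amplify if that alone reveals a specific pool.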